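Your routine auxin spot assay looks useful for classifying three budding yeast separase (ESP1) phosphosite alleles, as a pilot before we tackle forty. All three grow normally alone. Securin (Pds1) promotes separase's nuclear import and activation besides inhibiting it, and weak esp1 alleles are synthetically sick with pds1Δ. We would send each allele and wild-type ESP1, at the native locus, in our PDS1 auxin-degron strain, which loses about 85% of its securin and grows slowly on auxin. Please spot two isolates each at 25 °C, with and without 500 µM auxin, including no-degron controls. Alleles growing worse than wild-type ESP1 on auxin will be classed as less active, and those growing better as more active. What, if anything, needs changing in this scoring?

A spot tells us how well cells survive and divide, so let's see what could shrink one. Auxin toxicity would show in the no-degron controls, a stray mutation should make the two isolates disagree, and the alleles grow normally alone. Wild-type ESP1 grows slowly on auxin, so there should be room to see changes either way.

Now, a weak separase that loses most of its securin gets less help with import and activation, cleaves cohesin poorly and grows worse. That fits your scoring. But what would an overactive one do? With full securin it could be held in check and look normal. With only 15% left, it could escape inhibition, cleave cohesin early and missegregate chromosomes. That also gives a smaller spot. So weak alleles being sick with pds1Δ doesn't mean that sick alleles are weak, and none of the controls separates the two.

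Could we argue that depletion leaves so little working separase that extra activity can only help? We'd need to know why your strain grows slowly, and the remaining securin might deliver enough enzyme while restraining it badly. Phosphosite changes could plausibly affect either side. Better growth is ambiguous too, since a stronger allele could offset poor activation, while a weaker one could soften premature cleavage.

What separates these is timing. I'd expect overactive separase to split sisters early, and weak separase to split them late or incompletely. Without that information, we could carry reversed labels into all forty.

So let's spot them as you propose, but score them as enhancing, suppressing or not changing the securin-depletion defect. For any pilot allele that shifts growth, let's time sister separation against wild-type ESP1 in synchronized degron cells on auxin before calling it more or less active.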